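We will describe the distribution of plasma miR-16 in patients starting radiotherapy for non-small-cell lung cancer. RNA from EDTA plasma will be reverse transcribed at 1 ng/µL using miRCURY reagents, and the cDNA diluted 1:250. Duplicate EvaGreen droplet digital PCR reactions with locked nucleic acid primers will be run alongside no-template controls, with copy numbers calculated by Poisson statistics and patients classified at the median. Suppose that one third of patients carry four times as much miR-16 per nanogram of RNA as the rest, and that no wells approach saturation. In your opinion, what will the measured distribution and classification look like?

The 1:250 dilution stands out, but it suits miR-16, which is among the most abundant microRNAs in plasma and could otherwise fill nearly every droplet. Every sample receives the same RNA input and dilution, and no wells approach saturation, so Poisson-corrected counts should be proportional to the starting amount.

Might the ranking be peculiar to droplet digital PCR? Methods do differ in absolute yield, through reverse transcription efficiency and primer chemistry, but for a single target these differences act largely as a common multiplier. To reorder the two groups, a bias would have to vary between patients by about fourfold. Technical scatter at reasonable counts is roughly 10 to 20%, enough to swap near neighbours but far too little to erase that gap.

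You should therefore see two clusters, with about two thirds of patients at the lower level and one third at about four times that level, a separation of two units on a log2 scale. The overall distribution will be skewed to the right, with the mean about twice the lower level.

The median will fall inside the lower cluster, at about its 75th percentile. Essentially all the truly high patients will be classified as high, together with the top quarter of the lower cluster, who will make up one third of the high class. If you want the classes to match the two populations, place the cut in the gap between them.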